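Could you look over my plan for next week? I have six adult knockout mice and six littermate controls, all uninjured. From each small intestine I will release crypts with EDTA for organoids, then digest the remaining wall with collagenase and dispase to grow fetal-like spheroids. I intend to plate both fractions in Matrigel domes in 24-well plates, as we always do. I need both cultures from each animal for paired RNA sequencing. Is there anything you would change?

Seed the wall digest in liquid medium onto set Matrigel, let it attach for an hour, and only then cover it with gel. Mixed straight into domes, it may yield spheroids from only about a third of your mice, costing you most pairs. Your crypts can stay in domes.

1. Set 150–200 µL Matrigel per well at 37°C.
2. Wash the pellet twice in basal medium (Advanced DMEM/F12 with antimicrobials) containing 2 mM EDTA, then twice in DPBS with 10% serum, spinning at 300 × g for five minutes each time.
3. Add the cells in 250 µL EGF/Noggin/R-spondin (ENR) medium. Incubate for one hour at 37°C in 5% CO2.
4. Gently remove the liquid, add 100–150 µL Matrigel, and let it set.
5. Add 500 µL ENR with 10 µM Y-27632. After 48 hours, change to basal medium and feed every other day.

Look for clear cysts around day six, then passage into ordinary domes. Most or all mice should be productive. The evidence comes from one laboratory, so first split a few spare digests between both formats.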